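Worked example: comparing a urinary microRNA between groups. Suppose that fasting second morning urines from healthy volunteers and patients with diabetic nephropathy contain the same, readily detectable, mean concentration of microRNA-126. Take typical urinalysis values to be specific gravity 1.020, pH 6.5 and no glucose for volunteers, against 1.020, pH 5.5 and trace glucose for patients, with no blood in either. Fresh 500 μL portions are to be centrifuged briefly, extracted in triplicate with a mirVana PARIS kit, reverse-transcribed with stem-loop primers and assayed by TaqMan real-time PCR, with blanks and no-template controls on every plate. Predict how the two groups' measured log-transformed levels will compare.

With equal starting concentrations, a measured difference requires one group's urine to lose more RNA or to amplify less efficiently. A twofold bias would correspond to about one PCR cycle, or 0.3 log10 units.

The first candidate is acidity. A pH of 5.5 means ten times as many free protons as 6.5, but the concentrations are only about 3 and 0.3 micromolar. The relevant load is the urine's buffer, roughly 10 to 30 millimolar phosphate, whose protonation differs by only about one or two micromoles per 500 μL portion. Each portion meets an equal volume of concentrated denaturant, followed by acid phenol and chloroform. RNA remains aqueous across this mildly acidic range, and its capture on glass fibre is driven by salt and ethanol, so the mixtures need not reach identical pH to give similar recovery. Before extraction, chemical hydrolysis is negligible at either pH. Nuclease activity may differ somewhat, but the surviving microRNA is largely protected by vesicles or proteins, and fresh samples wait only minutes.

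The second candidate is overload or inhibition by other solutes. Matching specific gravities suggest similar overall loads. Trace glucose, roughly 1 g/L, contributes only about 0.0004 to specific gravity and washes away. Even albumin at 1 g/L would supply just 0.5 mg per extraction, compared with roughly 7 mg of protein in 100 μL of plasma, which this chemistry handles routinely. Neither the phenol nor the filter should approach its capacity. Clean blanks would not demonstrate equal recovery, although a synthetic spike added after denaturation could check it.

The two groups should therefore show essentially the same mean log-transformed microRNA-126 level, assuming similar spreads around their equal means. The expected fold difference is close to one, with threshold cycles differing only by sampling and assay scatter.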